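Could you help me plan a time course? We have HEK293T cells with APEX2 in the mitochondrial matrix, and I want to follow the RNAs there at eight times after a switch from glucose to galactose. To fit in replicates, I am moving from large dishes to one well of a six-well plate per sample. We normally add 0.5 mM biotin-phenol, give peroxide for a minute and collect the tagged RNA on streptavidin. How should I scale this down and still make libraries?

Change the probe and its dose when you shrink the cultures: use 5 mM biotin-aniline. Your 0.5 mM recipe was inherited from protein work and gives up RNA that a single well cannot spare. Tenfold more biotin-phenol would raise recovery too, but would bring substantially more RNA from outside the matrix. Biotin-aniline shows no evident penalty of that kind.

Load each well for 30 minutes at 37°C, then give 1 mM hydrogen peroxide for 10 seconds. Quench three times with 10 mM ascorbate, 10 mM azide and 5 mM Trolox. Extract at once, digest with DNase and capture on streptavidin. The probe alone is well tolerated, but the full reaction is toxic, so time the pulse to end each well's experiment.

First, run spare wells at 0.5 and 5 mM biotin-aniline, since the best dose has not been established. By RT-qPCR, calculate the percentage of input recovered for MT-ND1 and nuclear XIST. Commit to 5 mM if MT-ND1 recovery climbs and its ratio to XIST recovery holds.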